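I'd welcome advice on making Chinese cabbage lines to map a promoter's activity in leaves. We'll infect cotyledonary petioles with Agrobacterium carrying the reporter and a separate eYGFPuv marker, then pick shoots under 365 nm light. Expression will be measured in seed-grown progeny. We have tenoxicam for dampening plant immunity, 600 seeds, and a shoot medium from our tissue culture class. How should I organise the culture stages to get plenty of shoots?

The obvious fear is that the drug will distort promoter activity, but you will measure progeny that were never given it. The real decision is when to apply something whose job is to blunt a reaction. It is tempting to supply such a treatment alongside the trigger, although tissue may need time to become less reactive beforehand. Likewise, a recipe that suits undisturbed tissue may be wrong once the reaction has occurred.

For you, the trigger is Agrobacterium, and infection can easily halve regeneration. If you add tenoxicam with the bacteria and borrow the class medium unchanged, you risk spending your seed on too few lines to distinguish the promoter's own pattern from effects of the insertion site.

Put 50 µM tenoxicam in the germination medium, and in nothing afterwards. In Chinese cabbage this gives something like 40% more shoots after infection, while dosing at co-cultivation or shoot induction gives no gain. Defences probably have to be down before the bacteria arrive, though that is unproven. Keep a solvent control, because the size of the gain is thinly supported.

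Dip the petioles for about two seconds at an OD600 of 0.2, and co-cultivate for three days in darkness at 23 °C. Since infected explants need more NAA, use a first batch to compare the class concentration with several higher ones at constant cytokinin. Inoculate that batch exactly as you will the rest, and use its best medium for the main run.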